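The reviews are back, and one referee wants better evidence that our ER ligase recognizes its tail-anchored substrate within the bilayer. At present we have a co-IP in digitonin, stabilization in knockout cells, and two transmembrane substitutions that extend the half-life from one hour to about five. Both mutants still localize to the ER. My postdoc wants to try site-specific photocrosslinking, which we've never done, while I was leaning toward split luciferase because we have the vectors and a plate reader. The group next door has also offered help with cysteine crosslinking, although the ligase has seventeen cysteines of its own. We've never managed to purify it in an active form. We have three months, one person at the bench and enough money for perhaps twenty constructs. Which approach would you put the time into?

I'd back your postdoc. A photocrosslink from a residue inside the membrane answers the referee directly, without purified ligase. Split luciferase would only show proximity, much like your co-IP.

Use amber suppression to incorporate benzoylphenylalanine (Bpa) into the substrate in HEK293T cells. Spend ten constructs on eight consecutive mid-helix positions and two cytosolic controls, and two on tagged RING-inactive ligase, which should prolong the encounter, and an unrelated ER membrane protein. Reserve four to combine your two best sites with each stabilizing mutation, leaving four spare. A short C-terminal tag lets you detect only full-length substrate, but check that the tagged Bpa variants still reach the ER and undergo ligase-dependent turnover. An opsin glycosylation tag also confirms insertion.

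Use one spare now to replace the hydrophobic segment with polyvaline of equal length, keeping its flanks, since your two mutations could be interfering with recognition elsewhere. If it inserts into the ER normally and is stable, that supports a sequence requirement. If the ligase still degrades it, the replaced side chains are dispensable, so move some Bpa sites to the flanks.

Start with 0.5 to 1 mM Bpa for 24 to 48 hours, then irradiate intact cells in cold PBS at 365 nm for 15 to 30 minutes, on ice with the lid off. Denature in SDS without boiling, dilute into Triton, immunoprecipitate the ligase and blot for substrate. Include samples without UV and without Bpa. You want an adduct of the combined size at particular positions, ideally on one helical face, that weakens with your mutations. Normalize to input, since the mutants may accumulate.

Order the synthetase/tRNA plasmid now and establish suppression with a borrowed amber GFP reporter. Aim to finish the scan by week seven, leaving time for mutants and repeats.

If incorporation is still poor at week four, go next door. Try single-cysteine substrates against the unmodified ligase with a membrane-permeant bismaleimide, provided some of its cysteines lie in predicted transmembrane helices. You needn't remove all seventeen, although thiols react poorly in lipid, so a negative means little. If neither chemistry works, test whether the wild-type anchor, but neither mutant nor polyvaline, transfers ligase-dependent degradation to a stable reporter, and soften the claim of direct binding.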